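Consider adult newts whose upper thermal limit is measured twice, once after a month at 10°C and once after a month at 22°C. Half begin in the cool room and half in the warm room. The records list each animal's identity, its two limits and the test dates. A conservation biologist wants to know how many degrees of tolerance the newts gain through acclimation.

A quick average of warm minus cold will understate the gain if warm history persists. To see why, let C and W be the mean limits without previous treatment. Let h be what earlier warmth and testing add to a cold reading, and k what earlier cold adds to a warm reading.

Cold-first animals yield C, then W + k, giving a gain of W − C + k.

Warm-first animals yield W, then C + h, giving W − C − h.

The balanced average is therefore W − C + (k − h)/2. Cancellation requires k = h. For killifish, expect h near 1°C and k near zero, leaving a half-degree shortfall. Newts may differ, so estimate both, with confidence intervals:

- h is the warm-first mean minus the cold-first mean at 10°C.
- k is the cold-first mean minus the warm-first mean at 22°C.

Elapsed time can also contribute to these contrasts. If only h is evident, estimate W − C from first tests, which contain neither term. In future, avoid h by starting cold, or try shrinking it with six to eight cold weeks.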